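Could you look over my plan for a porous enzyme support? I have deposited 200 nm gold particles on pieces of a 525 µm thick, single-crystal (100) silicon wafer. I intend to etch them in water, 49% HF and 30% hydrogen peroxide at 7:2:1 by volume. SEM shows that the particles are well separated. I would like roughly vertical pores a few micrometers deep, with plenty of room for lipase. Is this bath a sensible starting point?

Yes, your bath is a reasonable place to start. Peroxide needs special restraint when the silicon is a film only about 12–18 nm thick on oxide. There, even an HF-rich mixture can send large particles sideways to cut long slits, probably because the oxide bars the way down, and round pores call for roughly 20 mM peroxide. Your particles have 525 µm of silicon beneath them and will meet no such barrier, so ordinary bulk practice applies.

1. Check the molar ratio ρ = [HF]/([HF] + [H2O2]). Your mixture contains about 5.8 M HF and 1 M peroxide, so ρ is about 0.85. That is above the customary 0.7 guideline for straight pores. Dropping to 20 mM would mainly slow your etch.

2. Prepare a small, fresh batch in HF-compatible plastic inside a fume hood. Skin contact with HF can be lethal, so follow your full local procedure, with protective clothing, calcium gluconate gel and a trained colleague at hand.

3. Etch spare pieces for different times, such as one, three and ten minutes. The rate depends on doping, temperature and gold coverage, so measure it on your own material. Rinse thoroughly and dry.

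4. Image the surfaces by SEM. Expect pore mouths roughly as wide as the particles, which leaves ample space for lipase.

5. Cleave each piece and examine the cross section. Measure depth and direction, and look for gold at the pore bottoms. Some wandering is normal with isolated spheres, and it should matter little for an enzyme support.

6. Plot depth against time, choose the duration that reaches your target, and process the remaining pieces under the same conditions.

If the cross sections show the depth you need, go on to surface preparation and enzyme loading.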